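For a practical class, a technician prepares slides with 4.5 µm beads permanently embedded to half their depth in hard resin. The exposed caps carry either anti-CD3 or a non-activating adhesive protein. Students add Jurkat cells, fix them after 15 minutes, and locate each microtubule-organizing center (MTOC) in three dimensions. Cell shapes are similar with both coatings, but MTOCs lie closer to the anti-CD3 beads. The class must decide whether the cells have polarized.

Question 1: When can a short MTOC-to-bead distance give a false impression of polarization?

Answer: It can do so when cells engulf loose beads, which may then rest near the MTOC without a surface synapse.

Question 2: Could that explain the class's observation?

Answer: No. These beads are anchored in resin, so the cells cannot enclose them or carry them inward.

Question 3: How should the students proceed?

Answer: They should compare distances between coatings across replicate slides, as usual. Reliably shorter distances with anti-CD3 support polarization toward the contact.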